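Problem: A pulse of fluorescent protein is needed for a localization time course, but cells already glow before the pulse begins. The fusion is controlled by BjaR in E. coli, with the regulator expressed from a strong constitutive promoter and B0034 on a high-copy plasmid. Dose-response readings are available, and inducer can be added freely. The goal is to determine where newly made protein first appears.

The telling detail is strong regulator translation on top of strong transcription and high copy number. Surplus BjaR activates transcription without ligand, so old fusion protein masks the new. Extra inducer cannot remove this background, and weakening the fusion's translation dims the pulse too.

Confirm that deleting bjaR removes the glow. If it does not, investigate the output promoter or readthrough.

If it does, replace the regulator's ribosome-binding site with B0033, nominally a hundredfold weaker, and also try adding an inefficient start codon. Leave the fusion's translation unchanged. Do not settle for a modest reduction, which may leave BjaR in excess. A deep cut can lower leak severalfold while increasing induced output.

Repeat the titration, because the half-maximal concentration (EC50) will rise. Dose at no less than EC50 × 19^(1/h), where h is the Hill coefficient, to reach 95% of the response. Choose the best on/off ratio at that dose, checking the baseline against autofluorescence. Evidence across constructs is limited, so verify brightness and response time before starting the time course.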